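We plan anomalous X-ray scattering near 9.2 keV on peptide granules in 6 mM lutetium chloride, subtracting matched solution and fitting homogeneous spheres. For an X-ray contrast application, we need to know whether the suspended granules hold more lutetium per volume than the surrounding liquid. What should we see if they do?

Absorption is the usual worry, but it chiefly defeats measurements below about 7 keV, well under your energy.

The signal also pools all forms of the metal, which misleads when the sum is attributed to one form. Silicone pollutant samplers read high in that way when absorbed fat brings extra pollutant. Your granules probably gather salt, so without a separate salt phase the fit could inflate ions bound per peptide roughly tenfold.

Your question, however, concerns total lutetium, and an ion absorbs X-rays whether or not a peptide holds it. Reassigning metal between phases wouldn't change your answer. Keep the homogeneous fit, expect a resonant term above zero and a positive excess metal density, and report that as lutetium enrichment.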